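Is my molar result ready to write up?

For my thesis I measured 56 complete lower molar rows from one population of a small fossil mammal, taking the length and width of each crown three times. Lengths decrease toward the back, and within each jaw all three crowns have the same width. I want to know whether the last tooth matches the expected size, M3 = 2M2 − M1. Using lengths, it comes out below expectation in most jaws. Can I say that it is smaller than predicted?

Best answer: Most people would start by calculating the departure from the lengths and putting an interval around it, and for your jaws that is the right approach. Compute D = (M3 − 2M2 + M1)/M1 for each individual. Resample whole jaws with replacement a few thousand times, and take the middle 95% of the resulting means.

A verdict from length can mislead when width changes along the row in a different way. Crown area then has different proportions, and the same third molar can exceed the prediction by one measure while falling short by the other.

However, your three crowns share one width within each jaw. Estimating area as length times width multiplies the top and bottom of D by the same number, which cancels. Area would give you exactly the values you already have, even if some animals have broader teeth than others.

Go ahead with your lengths. If the whole interval lies below zero, write that the third molar is smaller than predicted. If it includes zero, report no clear departure.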